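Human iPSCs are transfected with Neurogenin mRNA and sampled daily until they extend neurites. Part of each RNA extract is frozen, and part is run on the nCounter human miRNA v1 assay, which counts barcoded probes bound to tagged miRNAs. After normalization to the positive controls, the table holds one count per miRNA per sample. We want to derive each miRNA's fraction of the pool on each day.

Counts equal abundance times probe response, so count/total requires comparable responses. On v1, miR-124 can go undetected despite dominating neurons. Losing fraction f multiplies other shares by 1/(1 − f). Therefore, assay miR-124 by qRT-PCR regardless of its count, alongside at least two anchor miRNAs that both platforms measure well.

With similar reverse transcription and doubling each cycle, abundance scales as 2^(−Cq), giving:

Target counts ≈ anchor counts × 2^(anchor Cq − target Cq).

Average over anchors per sample, replace the failed reading, label it qPCR-derived and recompute every fraction. Evidence is limited, so test the panel with synthetic miR-124.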